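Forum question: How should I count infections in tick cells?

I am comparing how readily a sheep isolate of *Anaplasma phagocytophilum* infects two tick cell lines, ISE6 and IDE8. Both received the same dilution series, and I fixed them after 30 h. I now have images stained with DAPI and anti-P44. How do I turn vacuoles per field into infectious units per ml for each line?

Converting those counts directly could underestimate infection and even rank the lines wrongly. A vacuole equals one infectious unit only until release begins, after which first-round vacuoles vanish and new ones appear nearby. In mammalian RF/6A cells, release starts around 18 h and leaves counts roughly fourfold low by 26 h. There, chloramphenicol at 16 h prevents release by halting bacterial protein synthesis, allowing counting at 24–26 h.

That timing is established for only one strain in RF/6A, so measure your own first. Infect and wash each line, collect supernatant hourly, and transfer it onto fresh cells. The earliest sample carrying infectious progeny marks the onset.

Then repeat your dilution series, adding chloramphenicol to 105 µM about two hours before each line's onset, provided vacuoles are countable. Keep it on until fixation. Your titer is mean vacuoles per field × (well area ÷ field area) × fold dilution ÷ ml inoculated.

Confirm that vacuoles stay full and counts halve across twofold dilutions. Empty surface vacuoles or clusters of single-bacterium vacuoles suggest a late or failed block.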